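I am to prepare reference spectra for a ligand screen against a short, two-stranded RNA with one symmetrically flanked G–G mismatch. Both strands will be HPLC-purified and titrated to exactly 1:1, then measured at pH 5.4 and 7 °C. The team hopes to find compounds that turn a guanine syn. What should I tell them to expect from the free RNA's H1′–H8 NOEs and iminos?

Leftover single strand is the usual concern with a reference, but the titration deals with that.

What gives me pause is treating the unbound state as motionless. Interconversion can wash out a conformation's signature, and anything that halts the motion will then seem to create that conformation.

These guanines probably take turns being syn already. Their broadened NOEs could pass for anti–anti, and a compound that merely froze one orientation would be credited with flipping a base into a new geometry.

I will tell the team that weak H1′–H8 peaks and two upfield iminos are likely, and fit an exchanging Hoogsteen pair with its anti imino bonded and its syn imino facing solvent. Before screening, I will test this on a ligand-free duplex with one mismatched guanine replaced by N1-methylguanosine. Its aromatic carbon–proton spectrum should put that residue's C8 some 4 ppm downfield of helical anti values. If it does, and the syn imino drops out with the others nearly unmoved, I will record syn as present before any compound is added.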